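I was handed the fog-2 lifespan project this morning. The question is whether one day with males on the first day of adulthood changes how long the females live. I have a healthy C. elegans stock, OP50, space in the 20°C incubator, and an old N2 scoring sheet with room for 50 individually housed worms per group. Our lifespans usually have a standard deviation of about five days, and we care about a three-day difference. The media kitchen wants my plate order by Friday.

The power calculation is easy enough. For 80% power at two-sided 5% significance, I need 16 × (5/3)², or about 45, deaths from old age per group. Fifty N2 worms would just cover that. But how many females will actually die that way?

My instinct is to worry about virgins climbing the walls, but that should be a tiny loss. The real threat is vulval rupture, which can take over half of them. Mating nearly abolishes it, though that doesn't rescue my numbers. One day's sperm can keep a female reproducing after her egg laying starts to fail, so I should expect internal hatching in about half. Fifty females would leave me with roughly 20 usable deaths.

I'll therefore plan on 40–45% retention and use the lower end. That makes 45/0.40 = 113 per group, or 137 if I can afford the safer 0.33. Failed matings come on top. Guessing that three in ten will fail, I need 162 pairings to get 113 mated females, and I'll confirm each by its progeny.

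I shouldn't treat those fractions as settled. The evidence is limited, and other labs have had mixed results. Friday's order will cover a pilot, which I'll follow until every worm is dead, because a quick look could miss late ruptures. Then I'll recalculate for the main run.

The scoring sheet needs columns for the day and cause of each loss. I'll also print my definition of rupture on it, which is intestine visibly extruded through the vulva.

At the end, I'll lay out exclusions by cause for each group before drawing any curves. Similar totals won't reassure me, since each group will have lost a differently selected half. I'll label the retained lifespans as conditional on escaping both fates. Censoring could mislead me as well, so I'll rerun the comparison with ruptures and hatchings scored as deaths.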